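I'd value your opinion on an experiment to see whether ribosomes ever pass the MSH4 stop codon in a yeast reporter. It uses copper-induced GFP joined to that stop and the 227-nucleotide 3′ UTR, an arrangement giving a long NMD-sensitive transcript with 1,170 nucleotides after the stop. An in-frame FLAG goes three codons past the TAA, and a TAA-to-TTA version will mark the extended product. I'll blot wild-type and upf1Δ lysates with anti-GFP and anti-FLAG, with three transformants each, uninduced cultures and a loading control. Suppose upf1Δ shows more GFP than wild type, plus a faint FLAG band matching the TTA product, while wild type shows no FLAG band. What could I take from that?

FLAG sits beyond the stop, so it is only made when a ribosome continues in frame, and the TTA construct shows where that product runs. Could the tag itself alter NMD? It adds about 24 nucleotides to 1,170, roughly 2%, and leaves the stop and its immediate context intact. I wouldn't expect that to matter, and more GFP in upf1Δ fits with the reporter still being targeted.

So a matching FLAG band, present across transformants and dependent on induction, is good evidence that ribosomes occasionally pass the MSH4 stop in this reporter in upf1Δ.

The blank wild-type lane only means that any product is below detection. With less reporter expressed, the same readthrough rate could easily turn a faint band into an invisible one. For that reason, I wouldn't yet say that losing Upf1 increases readthrough per ribosome. To compare rates, load equal amounts of GFP, or immunoprecipitate it, and measure FLAG relative to GFP against a dilution series of the TTA product.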